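When is something that has been switched off still on? Geneticists kill selected mouse liver cells using a toxin receptor held behind two genetic stop signals. With only one stop removed across the tissue, cells should be safe. Yet weeks of toxin can scar the liver, possibly because the remaining stop leaks.

Or take a plant hormone receptor rebuilt to answer to a new chemical. At high doses the old hormone still triggers it weakly, probably because some affinity survives. In both cases, a supposed zero leaves enough to matter.

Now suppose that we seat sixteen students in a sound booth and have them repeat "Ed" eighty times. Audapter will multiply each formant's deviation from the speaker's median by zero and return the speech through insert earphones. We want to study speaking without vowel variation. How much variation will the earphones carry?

Multiplication by zero is our stop signal, our rebuilt receptor. Nothing biological leaks here, but the software must estimate and filter real speech, and its errors are probably large beside the small deviations being cancelled. Our "no variation" condition would therefore contain some.

Analogy can't supply the amount. Evidence from one implementation says to expect about half the measured deviation, even though magnification is accurate. So record microphone and earphone audio, track both independently offline, and average over 40–60% of the vowel. Divide each speaker's mean heard distance from the median by the mean produced distance, and describe the condition by that ratio.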